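Can identical treatment make a contest unfair? Mass spectrometrists identify peptides by shattering them, often at one default collision energy. Some highly charged peptides do best at about half that energy, probably because a spare proton makes them fragile, so they give needlessly faint signals.

Microbiologists often rank soil bacteria for iron-scavenging compounds in a single broth, where an excellent producer that prefers another carbon source can look useless. Both contests reward whoever suits the conditions.

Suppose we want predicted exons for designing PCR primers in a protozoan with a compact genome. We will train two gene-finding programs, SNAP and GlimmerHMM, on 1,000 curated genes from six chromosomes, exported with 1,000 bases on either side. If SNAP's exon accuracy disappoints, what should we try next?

Here too, different contestants inherit one setting, and whichever is further from its optimum will be underrated. The flanking DNA is their broth, and we might discard SNAP, or spend months curating more genes, without ever changing it.

Flank length can matter as much as gene number, and needs tuning for each program. Limited protozoan evidence puts SNAP up to ten points lower in exon accuracy with 1,000-base flanks than with 250, while GlimmerHMM holds level or gains slightly. Nobody knows why. So export the same genes with 250, 500 and 1,000 bases, train both programs on each, and give each the length that predicts exons best in genes withheld from training.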